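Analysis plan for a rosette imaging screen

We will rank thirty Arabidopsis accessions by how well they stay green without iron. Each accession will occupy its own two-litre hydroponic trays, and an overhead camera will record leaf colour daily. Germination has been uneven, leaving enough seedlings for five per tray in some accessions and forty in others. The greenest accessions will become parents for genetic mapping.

Before treatment, we will thin every tray to five plants, including the iron-supplied trays. This gives each plant 400 ml. Manganese and zinc will remain at full Hoagland strength, with sufficient sulphate and a common renewal schedule.

Using every seedling could make good germination look like tolerance. The transporters induced by iron starvation also bring in manganese and zinc, which seem to aggravate yellowing. Each plant's share equals concentration × tray volume ÷ plant count, so a tray of forty offers an eighth of the share in a tray of five and is likely to photograph greener.

The tray will be the unit of replication. We will score leaves formed during treatment against the same accession's controls, after calibrating image colour against extracted chlorophyll. Trays that lose plants will be flagged, and promising accessions will have leaf iron, manganese and zinc measured before we credit them with better iron acquisition.

The density response is not established across accessions, so we will first image a few at several densities to confirm our choice.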